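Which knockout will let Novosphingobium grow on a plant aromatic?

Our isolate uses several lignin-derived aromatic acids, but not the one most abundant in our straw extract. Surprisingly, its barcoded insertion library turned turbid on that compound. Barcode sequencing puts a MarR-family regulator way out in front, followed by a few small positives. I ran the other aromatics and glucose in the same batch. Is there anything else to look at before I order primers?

**Best answer:** Look at those small positives, and order enough primers for two genes.

Your MarR mutant only had to beat cells that were hardly dividing, so it could be a miserable grower. If another repressor holds down a later step, good growth may require losing both. No member of a single-insertion library tests that.

Pull out all regulators with fitness over 1 and t over 4 on your compound. See which become strong hits on the other aromatics while remaining neutral on glucose. Then inspect their neighbors. An enriched regulator next to catabolic genes that are depleted in the same condition probably represses them. Pick the one whose operon would complement the MarR targets.

Now make each in-frame deletion and the combined mutant in one batch. Resist testing the singles first, because a necessary partner can show no growth by itself. Run replicated curves against wild type on all the aromatics, watching for lost performance, and settle for a single if it is just as good.

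This is an inexpensive bet with slender evidence behind it, and it only works if the enzymes are already encoded.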